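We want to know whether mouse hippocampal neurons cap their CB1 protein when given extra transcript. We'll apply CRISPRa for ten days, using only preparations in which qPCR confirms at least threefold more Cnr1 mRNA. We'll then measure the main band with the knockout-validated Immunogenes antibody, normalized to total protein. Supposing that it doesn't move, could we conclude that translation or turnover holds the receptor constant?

Most reviewers would ask whether activation had worked, but your qPCR requirement answers that. My concern is that you are letting the most conspicuous part speak for the whole. A change confined to a minor component fades in a total, and disappears altogether if you measure only its steady neighbour. In fly brains, for instance, the strongest sex differences occupy small regions that cut across the familiar anatomical compartments, so measurements of those compartments overlook them.

Your familiar landmark is the heavy band near 33 kDa. Its steadiness could lead you to propose a buffering mechanism in neurons that are actually making more receptor.

With this antibody, CRISPRa can leave that band essentially unchanged while raising a faint band near 45 kDa about two- to fivefold. Disappearance in a knockout shows that a band needs the gene, but doesn't show that it follows extra transcription. Not every lab finds this pattern, so test it in your cultures. Specify the upper band as the primary measure now, run a dilution series to exclude saturation, and report separate fold changes for both bands. Before claiming any ceiling on CB1, probe the same lysates with a second antibody, such as Cayman's.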